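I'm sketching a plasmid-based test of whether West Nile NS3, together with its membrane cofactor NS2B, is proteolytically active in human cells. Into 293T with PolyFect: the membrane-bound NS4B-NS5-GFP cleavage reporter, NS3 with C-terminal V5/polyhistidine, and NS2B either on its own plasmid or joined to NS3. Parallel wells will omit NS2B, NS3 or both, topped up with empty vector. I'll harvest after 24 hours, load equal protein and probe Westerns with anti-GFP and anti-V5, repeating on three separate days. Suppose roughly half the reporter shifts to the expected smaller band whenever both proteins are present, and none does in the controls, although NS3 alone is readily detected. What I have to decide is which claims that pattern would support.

The design has no catalytically inactive NS3 control, so in principle a host protease could be making the cut. For that to explain the pattern, though, the host enzyme would have to ignore the reporter when it is alone, with NS2B or with NS3, then cut at about the viral junction only when both proteins are present, whether joined or separate. That is a strained alternative when NS3 is a serine protease, NS2B completes its substrate-binding site, and the reporter carries one of its natural cleavage sites. General damage from transfection is also a poor explanation, since total DNA is matched and the product is a discrete band of the predicted size. An inactive mutant would formalise the attribution, but its absence does not change my reading.

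The anti-V5 blot settles the more practical question. NS3 is readily detected without NS2B, so the lack of cleavage in those wells cannot be put down to missing enzyme. The NS2B-only wells show that the cofactor is insufficient by itself, and the reporter-only wells show no detectable background processing.

If the pattern holds on all three days, I can claim that West Nile NS2B-NS3 is proteolytically active in 293T cells, that it processes a membrane-bound substrate as expected for cleavage at the NS4B/NS5 junction, and that detectable cleavage requires NS2B. I can also say that the cofactor works whether supplied separately or joined to NS3, and that the protease acts on a separately expressed substrate without infection or viral replication.

I'll report cleavage as the smaller band divided by the sum of both GFP bands in each lane. Roughly half is the proportion accumulated by 24 hours, during continuing reporter synthesis, so it describes the extent of processing under these conditions rather than a catalytic rate. It is a clear positive for NS2B-dependent NS3 activity in human cells.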